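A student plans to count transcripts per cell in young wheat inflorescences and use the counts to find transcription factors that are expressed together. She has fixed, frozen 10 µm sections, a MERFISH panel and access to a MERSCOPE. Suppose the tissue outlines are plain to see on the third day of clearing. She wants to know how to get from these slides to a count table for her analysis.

**Can these slides supply the counts?**

Yes. Such wheat sections remain visible after days of clearing yet give good data. Demanding transparency would reject usable material.

**What determines when to run them?**

The schedule does. Allow one day in clearing buffer with proteinase K at 47 °C, then one to four enzyme-free days at 37 °C. Inspect autofluorescence and DAPI staining before loading.

**Which sections should enter the analysis?**

Inspection cannot guarantee transcript capture, which varies between replicates. She should mount spares, image them too, and build her table from those that capture well.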